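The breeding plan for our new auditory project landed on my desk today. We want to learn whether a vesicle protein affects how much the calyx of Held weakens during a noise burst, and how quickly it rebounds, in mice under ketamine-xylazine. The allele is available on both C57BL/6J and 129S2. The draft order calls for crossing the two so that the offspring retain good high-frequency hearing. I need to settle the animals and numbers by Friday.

What I need most is a synapse with room left to weaken. That cross fires at around 60 Hz without any sound, at least double the C57BL/6J rate, and hardly depresses further. A depletion model suggests why: evoked/baseline strength ≈ (1 + fτ × spontaneous rate)/(1 + fτ × evoked rate), where f is the fraction depleted per spike and τ is the recovery time constant. Raising the resting rate pushes both genotypes toward one.

I will therefore order pure C57BL/6J littermates. Recording at 30–60 days and checking auditory brainstem responses should take care of the hearing worry.

Cells below 20 Hz will be my main comparison, with faster ones analyzed separately. Only a third to a half will qualify, so I must record two to three times the number I need. I will also check that firing rates match between genotypes.

The strain advice rests on few animals, and tonic depression is an inference. Before expanding the colony, I will see whether quiet controls fall to about 60% of baseline.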